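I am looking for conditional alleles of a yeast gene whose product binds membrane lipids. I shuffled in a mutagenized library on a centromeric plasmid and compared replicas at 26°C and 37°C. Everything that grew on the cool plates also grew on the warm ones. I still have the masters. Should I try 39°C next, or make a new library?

Calling this library empty could throw away usable alleles, because heat can trigger responses that mask a defect. Certain boi1 mutants fail at 35°C but grow at 37°C, possibly because extra PI(4,5)P2 supports their weakened lipid binding. Hotter plates need not reveal such mutants.

Replicate your masters at 26°C, 33°C, 35°C and 37°C on measured shelves. After two days, keep anything that grows cool and fails at any warmer setting, then confirm by serial dilution. Nobody knows how common this recovery is in other genes, but checking costs little.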